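A peptide coating can look useless at guiding enamel repair when the test solution is at fault. Strongly supersaturated calcium phosphate can leave disordered mineral on coated and bare teeth alike, probably by precipitating spontaneously. Slower deposition lets a good coating show itself.

Likewise, a heat-activated gene starts DNA replication across fly salivary glands more synchronously after 35 °C than after the customary 37 °C, probably because cells recover unevenly from greater heat. Both systems perform worse when driven harder.

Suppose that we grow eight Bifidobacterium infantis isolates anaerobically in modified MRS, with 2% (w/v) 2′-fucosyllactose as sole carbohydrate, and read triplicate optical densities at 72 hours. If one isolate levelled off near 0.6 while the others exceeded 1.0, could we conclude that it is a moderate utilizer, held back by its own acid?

That verdict would rest on one generous dose, which may lie beyond an optimum. The sugar corresponds to the mineral solution or the heat, and biomass to ordered crystals or synchrony. A capable isolate could therefore be undergraded.

Final biomass can fall as this sugar increases, and 2% can understate yield by nearly half. The evidence is limited to one strain, and the cause is unknown. A simple acid ceiling would flatten yield without making it fall.

Before grading the isolate or blaming acid, grow it on 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, following triplicate curves for 72 hours. Were it to peak at 1.0, its shortfall would be 1 − 0.6/1.0, or 40%. Confirm the peak independently, and report both densities with their concentrations.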